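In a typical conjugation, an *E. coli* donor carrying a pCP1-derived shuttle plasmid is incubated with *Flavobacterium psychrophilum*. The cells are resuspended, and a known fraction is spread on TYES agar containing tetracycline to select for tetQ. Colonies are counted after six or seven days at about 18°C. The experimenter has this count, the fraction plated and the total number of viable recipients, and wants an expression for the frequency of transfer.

Dividing colonies by recipients plated can assign a respectable frequency to a mating in which nothing was transferred. The reason appears once we write down where colonies come from.

Let R be the total viable recipients, p the fraction plated and f the transconjugants per recipient. The expected count is

C = fpR + B,

where B counts recipients that grow without the plasmid. The simple division assumes that B is negligible. On tetracycline-TYES, B can reach hundreds by days 6–7, enough to account for all of C. The count then cannot distinguish a good mating from f = 0. Counterselecting the donor changes neither term.

1. **Make B small.** This matters most. Substitute aac(6′)-aph(2″) for the tetQ coding sequence, retain the expression signals, and plate on 10 µg/mL gentamicin. Expect transconjugants in 3–4 days, allowing up to five, with essentially no background.
2. **Measure B.** A mating with the same donor lacking the plasmid sets f to zero. Match cell numbers, plate batch and incubation, inspect daily, and pick while this control is empty. Subtracting a large B is no remedy, because plate variation can swamp the difference.
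3. **Estimate the real share, q.** Restreak randomly chosen colonies beside the parent and extract plasmid. PCR from the original plate could inflate q by detecting residual donor DNA.
4. **Solve for f.** Since Cq estimates fpR, we obtain f = Cq / (pR).

For existing tetracycline plates, the chance that n random colonies all lack plasmid is (1 − q)ⁿ. Setting this to 0.05 gives a 95% upper limit on q of about 3/n, so a negative screen does not prove zero transfer.

The evidence about B covers one strain and medium, and does not show that changing markers raises f. If your tetracycline control stays empty and candidates contain plasmid, the formula works with tetQ too.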